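How can a bacterium fail on a plate that it normally tolerates? I've been reading that half an hour in phosphate-buffered saline can sharply cut Pseudomonas colony counts on rich agar containing triclosan. The cells are alive, and still grow on plain agar. The mechanism is unknown.

The general point for me is that an innocent-looking holding condition can leave a mark that only the next challenge reveals.

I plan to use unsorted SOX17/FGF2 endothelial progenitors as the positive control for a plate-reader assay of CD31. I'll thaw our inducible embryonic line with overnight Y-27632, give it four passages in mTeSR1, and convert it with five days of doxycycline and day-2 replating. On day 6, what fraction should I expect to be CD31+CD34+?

My cells also wait in one medium before being challenged in another, and looking healthy won't show that they are ready. The expansion medium stands where the saline does, and induction where the agar does. I should expect perhaps 50–65%. If I assumed a nearly pure control, I could blame its weak signal on the antibody.

That figure is specific to this system, and so is the fix. Several passages in albumin-free E8 give about 90%, for unknown reasons and on evidence from one line. Swapping a last-minute wash, as I might for the bacteria, wouldn't provide that. I'll let the thaw recover in mTeSR1, move it to E8 for three passages, and then induce. I'll keep one mTeSR1 culture alongside and measure both by flow cytometry before choosing my control.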